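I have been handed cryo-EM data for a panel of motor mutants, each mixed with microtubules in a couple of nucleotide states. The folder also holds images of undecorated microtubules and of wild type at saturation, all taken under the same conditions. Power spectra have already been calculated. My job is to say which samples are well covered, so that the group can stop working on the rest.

My first thought is to sort by the 80 Å layer line. But these mutations could change how still a head sits, and that line fades with motion as well as with empty sites. I could end up discarding a mutant that binds well and merely wobbles.

I need to measure how much material sits outside the wall. I'll align and sum intact segments regardless of how decorated they look, average along the axis, and scale to tubulin, keeping defocus and protofilament number matched. Smearing lowers peaks, so I'll integrate a generous outer band to get M, then calculate C = (M − M_bare)/(M_saturated − M_bare). Saturated replicates will set my cutoff, and bootstrapping micrographs will give the uncertainty.

Only then will I open the spectra. Plenty of density with a faint line goes down as covered but disordered.

This score isn't established, and it could miss extremely mobile heads. I'll test conflicts and borderline rejections by co-sedimentation in the same buffer and nucleotide, with a motor-only control.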